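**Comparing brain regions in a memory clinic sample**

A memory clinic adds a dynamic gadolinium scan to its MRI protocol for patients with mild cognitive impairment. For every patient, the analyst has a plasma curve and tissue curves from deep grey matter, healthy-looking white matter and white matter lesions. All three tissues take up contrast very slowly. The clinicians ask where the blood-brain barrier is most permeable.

Contrast escapes across vessel walls, so uptake depends on both their permeability and their area. The Patlak slope, PS, approximates the product. Grey matter can thus rank first simply by having more wall.

Begin with masks cleared of cerebrospinal fluid, and record both the slope and the intercept, plasma volume (vp), for each region. Reports conflict on whether lesions have high or low vp, so inspect and report it in the sample at hand. Confirm on a scatterplot that regions overlap in vp and show similar linear relations with PS. Next, fit two repeated-measures models, one predicting PS from region and the other from region plus vp. Present their contrasts side by side, with confidence intervals and the vp coefficient.

The first model compares leakage per unit of tissue. An increase persisting in the second points tentatively to higher permeability. Its disappearance cannot exclude higher permeability, because volume is not surface. Doubling a cylinder's radius quadruples its volume but only doubles its wall, so adjustment can overcorrect in lesions with sparse, dilated vessels.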